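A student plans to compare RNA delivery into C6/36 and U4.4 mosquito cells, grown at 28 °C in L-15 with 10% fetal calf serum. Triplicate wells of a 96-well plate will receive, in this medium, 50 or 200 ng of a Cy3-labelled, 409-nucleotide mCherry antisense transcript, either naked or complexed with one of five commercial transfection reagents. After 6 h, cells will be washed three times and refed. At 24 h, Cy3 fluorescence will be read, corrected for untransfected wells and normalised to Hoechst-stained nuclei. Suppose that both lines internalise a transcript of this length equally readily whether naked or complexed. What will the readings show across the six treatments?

Equal uptake would give similar readings only if the RNA stayed intact long enough to enter the cells, so could the medium destroy it first? An antisense transcript is single-stranded, and calf serum contains RNase A-type enzymes that largely survive heat inactivation. In 10% serum, even at 28 °C, these small amounts of naked RNA will probably be cut within minutes, a small fraction of the 6 h exposure. Transfection reagents shield their cargo, so the loss falls mainly on the naked treatment.

Those wells will mostly contain Cy3-labelled fragments, which need not enter as the full transcript does and will largely be washed away. Any that do enter will still fluoresce. Delivery in serum-free medium, with RNA integrity checked on a gel, would give a fairer comparison.

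In both lines, expect the five complexed treatments to read higher, generally more so at 200 ng and with some variation in protection, while naked RNA reads low. The reagents will appear to improve uptake when they are really preserving the RNA.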